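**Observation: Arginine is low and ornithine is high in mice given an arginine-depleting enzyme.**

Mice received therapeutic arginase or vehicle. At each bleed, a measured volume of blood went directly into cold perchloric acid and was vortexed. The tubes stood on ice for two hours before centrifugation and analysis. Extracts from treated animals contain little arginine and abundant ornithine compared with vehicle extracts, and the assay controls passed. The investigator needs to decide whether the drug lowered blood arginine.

Report the decrease as an effect of the drug, using the usual comparison with vehicle. The same pattern can arise artificially when untreated mouse blood stands on ice for a couple of hours, probably because arginase remains active, and that is why plasma normally needs immediate separation and freezing. Here, the acid denatured the enzymes at collection, including the drug, so they could not consume arginine during the wait. Correct for dilution, estimate the group difference and its uncertainty, and label the results as whole-blood concentrations.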